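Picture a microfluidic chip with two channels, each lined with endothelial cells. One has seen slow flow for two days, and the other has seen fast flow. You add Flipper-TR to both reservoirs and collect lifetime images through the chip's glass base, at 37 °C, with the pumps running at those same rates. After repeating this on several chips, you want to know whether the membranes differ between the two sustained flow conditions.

Now, the word microfluidic may make some of you reach for fixative. When would that be sensible? It helps when cells leave a device and relax before you can photograph them. Then you stain them alive and fix them in paraformaldehyde while they are still perturbed, because the raised lifetime can survive. You check that it has survived with an osmotic control fixed the same way.

But look at the pumps. They were running while you collected the photons. These cells were attached, visible and in the very state you asked about, so there was no interval in which they could recover. Fixing would only add an unknown loss of signal.

Go ahead and analyze your live images. Select the plasma membrane, fit its decay with two exponentials, and keep the component that supplies most of the photons. Compare fast with slow flow within each chip, then summarize across chips. A longer lifetime is consistent with greater tension, but remember that two days of flow could also change lipid composition.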